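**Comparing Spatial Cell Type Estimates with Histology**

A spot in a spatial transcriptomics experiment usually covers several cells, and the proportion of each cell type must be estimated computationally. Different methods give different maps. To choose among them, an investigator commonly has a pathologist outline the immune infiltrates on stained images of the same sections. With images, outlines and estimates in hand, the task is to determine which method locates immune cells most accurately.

It is tempting to count everything outside the outlines as negative. Annotators, however, can overlook whole dense infiltrates, so a method that detects them may score below one that does not. In theory, marking only half the positive spots cuts a perfect detector's average precision to about 0.5. Unless every spot has been independently graded or stained for a marker, audit the labels before ranking.

1. Regard all unmarked spots as unverified, even on slides with no outlines.
2. View expression-only estimates beside image-only evidence, such as lymphocyte classifier output averaged per spot by pixel overlap. Unmarked areas high in both are suspect.
3. For each method and slide, select unmarked spots above Q3 + 1.5 × IQR, where Q3 is the upper quartile of the estimates and IQR their interquartile range. Pool these candidates across methods.
4. Add as many random other spots, plus annotated positives where available.
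5. Ask a second pathologist to grade shuffled, spot-sized crops as low (1), middle (2) or high (3) infiltration, knowing neither groups nor predictions. This step matters most, because predictions alone never justify relabeling.
6. Test whether candidates exceed random spots with a one-sided rank-sum test. Higher grades resembling the annotated positives indicate omissions, although a nonsignificant difference from those positives does not prove equivalence. Grades resembling random spots suggest real false positives, perhaps from diffusing transcripts.

Having fixed beforehand which grade counts as positive, score each method with the original labels, with individually reviewed spots corrected, and with disputed spots excluded. Report a changing ranking as unresolved. Without a reviewer, flag suspect slides and report the exclusion analysis.

Evidence for this procedure is thin, and the general frequency of omissions is unknown. Targeted review overlooks infiltrates that every method misses. Image-based methods may also share the reviewer's errors, so confirm findings with an independent stain where possible.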